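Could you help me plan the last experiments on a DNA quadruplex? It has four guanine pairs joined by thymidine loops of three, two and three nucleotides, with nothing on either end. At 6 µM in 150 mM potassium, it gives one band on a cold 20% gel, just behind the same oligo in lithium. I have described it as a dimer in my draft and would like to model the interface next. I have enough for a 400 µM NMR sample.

Hold off on the model, because a single strand folded as an anticlockwise chair also runs there. Your loop lengths suggest that fold, although the precedent is slim, so test it directly.

After two weeks of cold equilibration, record the imino spectrum. Eight peaks with several beyond 12.0 ppm indicate a two-tetrad monomer. Symmetric dimers give eight too, but mostly below 11.7 ppm. Then move the sample into D2O, where monomer signals disappear immediately and some multimer signals last overnight.

Finding multimers in that tube would not identify your band. The dimer-to-monomer ratio is proportional to free monomer concentration, and your gel sample is nearly seventy times more dilute. Make separate tenfold dilutions of DNA and potassium, and look for monomer peaks growing relative to the rest.

Finally, melt and recool at 6 µM, following 295 nm at 0.2°C per minute. A gap between the curves favours multimers, while overlap supports a monomer but is not proof. State strand number separately for each concentration.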